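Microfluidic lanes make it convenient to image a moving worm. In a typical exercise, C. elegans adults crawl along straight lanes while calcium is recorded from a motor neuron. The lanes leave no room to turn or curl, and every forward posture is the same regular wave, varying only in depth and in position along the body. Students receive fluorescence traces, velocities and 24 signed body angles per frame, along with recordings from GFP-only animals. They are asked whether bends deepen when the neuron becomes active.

Align total bending to the calcium peaks and average it over forward movement. On an open plate this measure would need more care, because worms there combine undulation with turning, and the two tend to change in opposite directions. One would then reconstruct the wave from the first two postural principal components and measure it apart from the remainder. In these lanes turning is excluded and only the regular wave remains. Nothing is available to offset a change in its depth, so the total answers the question.

Proceed as follows.

1. Overlay the fitted midlines on a sample of images, and remove frames with tracking faults or swapped heads and tails.
2. Use velocity to select forward runs. Backing and pausing can have their own calcium signals and should be examined elsewhere.
3. Add the absolute values of the 24 angles in each frame. Taking absolute values prevents dorsal and ventral bends from cancelling.
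4. Detect calcium peaks by one rule for all recordings, and retain those whose surrounding windows lie wholly inside a forward run.
5. Compare mean bending near each peak with a preceding baseline. Windows of one to two seconds are a reasonable start, but lengthen them for slower transients.
6. Obtain one mean difference per animal, and report the average across animals with its confidence interval.
7. Repeat the calculation with the calcium traces shifted in time, which estimates chance alignment, and with the GFP-only recordings, which reveal movement artifacts.

An increase that survives these controls means that deeper bends accompany activity. It does not establish whether the neuron causes them or responds to them. A flat average with a narrow interval can be reported as showing little or no change in depth. Either conclusion applies to locomotion in the lanes, since the experiment gives no information about what the neuron does when the animal is free to steer.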